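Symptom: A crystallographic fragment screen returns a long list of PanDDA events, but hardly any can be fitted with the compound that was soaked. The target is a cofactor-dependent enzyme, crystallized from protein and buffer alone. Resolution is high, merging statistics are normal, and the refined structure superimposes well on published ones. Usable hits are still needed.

Check whether the events gather around the empty cofactor site. Loops there can vary between well-diffracting crystals, and PanDDA flags those departures from the average as events. Unless that pocket is your target, regrow the crystals with saturating cofactor and repeat the screen. For NAD, start at 5 mM with 20 mg/ml protein, aiming above 95% occupancy. Support for this remedy is limited to one enzyme, so first run about 40 solvent-only crystals of the new form and confirm that the loops are ordered and the recurring events have gone.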